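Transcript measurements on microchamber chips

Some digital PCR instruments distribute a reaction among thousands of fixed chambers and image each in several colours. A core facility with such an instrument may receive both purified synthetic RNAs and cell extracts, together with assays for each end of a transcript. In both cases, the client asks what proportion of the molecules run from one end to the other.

Count chambers containing both ends, using Poisson correction to discount coincidences. Routine hexamer or oligo(dT) cDNA can lose that connection before loading. For synthetic RNA, therefore, reverse transcribe within the chambers. In droplets, this can approach electrophoresis values at roughly 9 kb. For overlapping cellular transcripts, load dilute cDNA made with SuperScript IV and one gene-specific 3′ primer, which can keep nearly 3 kb connected. Both routes may make whole molecules appear broken, and laboratories differ for reasons still unknown. Validate the chosen route on the chip with RNA of known integrity.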